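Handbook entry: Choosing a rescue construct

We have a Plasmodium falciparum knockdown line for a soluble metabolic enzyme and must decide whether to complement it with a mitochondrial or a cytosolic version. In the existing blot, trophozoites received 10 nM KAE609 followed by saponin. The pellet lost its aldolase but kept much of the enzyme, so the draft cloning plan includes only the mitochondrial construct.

1. Postpone cloning, because cytosolic enzymes can linger after aldolase escapes and look organellar.
2. Use synchronized 30–34 h trophozoites in normal-sodium medium, since rings and low-sodium-adapted parasites resist sensitization.
3. Validate the saponin for drug-dependent aldolase release, because lots vary. If aldolase stays, check stage and lot before increasing the dose.
4. Give 0, 100 nM and 1 µM KAE609 for 2 h, then 0.05% saponin.
5. Choose constructs from the 1 µM pellet, since 100 nM may release cytosol incompletely, while mitochondrial signal can survive 1 µM. Confirm the organelle by imaging.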